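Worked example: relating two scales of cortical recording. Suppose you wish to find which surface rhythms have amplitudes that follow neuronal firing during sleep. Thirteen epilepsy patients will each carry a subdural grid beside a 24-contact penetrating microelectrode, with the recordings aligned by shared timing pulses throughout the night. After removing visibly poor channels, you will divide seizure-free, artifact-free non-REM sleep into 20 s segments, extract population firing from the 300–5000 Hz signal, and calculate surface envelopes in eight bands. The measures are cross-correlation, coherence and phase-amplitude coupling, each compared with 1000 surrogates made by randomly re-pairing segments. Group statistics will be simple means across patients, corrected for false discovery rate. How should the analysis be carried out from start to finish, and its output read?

The analysis begins by aligning the recordings to the shared pulses, checking for drift, and selecting clean non-REM sleep. Interictal discharges should be marked with the artifacts, since they can drive both signals together. The 300–5000 Hz signal is rectified and smoothed to estimate population firing. Nearby grid channels are filtered into eight bands with zero-phase filters, and their Hilbert envelopes are brought to the same sampling rate as firing. Both are then cut into 20 s segments and demeaned.

Timing error would matter if it approached the timescale of the envelope fluctuations, roughly tens to hundreds of milliseconds or longer. Pulses throughout the night should hold it to roughly a few milliseconds, which is too little to matter. Weak microelectrode signals are also possible, but visibly poor channels are removed, and remaining independent noise mainly shrinks coupling. It is unlikely to create an association or reorder the bands, and individual patient values will show whether a few people carry the mean.

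For each band and channel pair, calculate cross-correlation across lags, coherence across segments, and firing amplitude as a function of envelope phase. Repeat each calculation for 1000 random re-pairings within that patient, which preserve each signal's own structure while breaking simultaneity. Average over contacts within patients, then across the thirteen patients, treating the surrogates identically. Compare the observed means with these null distributions and apply false discovery rate correction across the bands, lags and frequencies tested.

The plan is sound, and its output can be read directly. A significant positive correlation means that a band's amplitude rises with local firing, while a negative one means that it rises as firing falls. The lag shows which leads, coherence identifies the shared fluctuation rates, and phase-amplitude coupling locates firing within the envelope cycle. These results establish association in the sampled cortex, without establishing causation.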